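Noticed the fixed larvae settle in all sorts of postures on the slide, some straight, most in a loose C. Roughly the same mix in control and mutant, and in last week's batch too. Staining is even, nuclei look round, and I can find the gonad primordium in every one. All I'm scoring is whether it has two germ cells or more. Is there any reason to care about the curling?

No, the curling doesn't matter for this. Fixed larvae normally settle in a mix of straight and curved postures, and bending doesn't change the number of germ cells. The mix is the same across genotypes and batches, and even staining, round nuclei and a visible primordium all say that the prep is sound.

Carry on scoring curved and straight animals alike. Just focus through the whole primordium before calling it two, since one nucleus can sit above another in any posture.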